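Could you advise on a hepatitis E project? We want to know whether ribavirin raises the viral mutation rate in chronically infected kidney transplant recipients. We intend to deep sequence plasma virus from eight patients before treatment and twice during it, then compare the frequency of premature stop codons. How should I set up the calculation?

Stop-bearing reads need not be separate mutations. In acute hepatitis C, matching stops can recur within a patient, probably from one event. Counting them once is unvalidated for deep sequencing or chronic infection, so check yours first.

Separate sites with editing signatures, where stops can arise independently. Elsewhere, calculate chance copies as genomes sampled times that substitution's typical rate, allowing for ribavirin. Merge repeats across visits when they far exceed this and occur in just one patient. Analyse other repeats separately, merging only with evidence of common descent. Then compare treatment periods using both merged and unmerged counts.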